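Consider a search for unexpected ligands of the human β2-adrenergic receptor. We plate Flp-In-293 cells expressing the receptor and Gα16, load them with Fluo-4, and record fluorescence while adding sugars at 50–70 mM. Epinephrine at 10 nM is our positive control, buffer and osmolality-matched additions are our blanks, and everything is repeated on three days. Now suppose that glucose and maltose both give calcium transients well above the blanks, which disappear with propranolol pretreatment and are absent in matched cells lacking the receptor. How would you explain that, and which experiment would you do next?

Gα16 binds the cytoplasmic face of an activated receptor and links it to phospholipase C and calcium release. Could this unnatural partner create a sugar response? It can amplify weak activation or shift relative efficacies, but it is unlikely to create recognition of a new ligand, and our signal needs the receptor and is blocked by propranolol. With osmolality also controlled, we conclude that glucose and maltose promote β2-receptor activation at these high concentrations, plausibly as weak agonists or allosteric activators. Next we would measure cAMP dose–response curves in cells without Gα16, with and without propranolol, to learn how strongly the sugars drive the usual Gs pathway and whether physiological concentrations suffice.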